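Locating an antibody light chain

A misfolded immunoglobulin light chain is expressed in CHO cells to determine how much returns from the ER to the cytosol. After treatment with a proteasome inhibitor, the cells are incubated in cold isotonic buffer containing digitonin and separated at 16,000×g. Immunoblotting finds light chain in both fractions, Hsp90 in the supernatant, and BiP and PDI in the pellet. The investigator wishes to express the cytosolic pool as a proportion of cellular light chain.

A protein can reach this supernatant without crossing a membrane, because ER-to-Golgi carriers sediment poorly at this force. Resident chaperones reveal ruptured ER but can miss such carriers. The initial signal is therefore an upper bound on extracted free light chain.

Reserve the pellet and a portion of supernatant, and centrifuge the balance at 100,000×g for 30 minutes at 4°C. The resulting liquid should contain Hsp90 without ERGIC-53, BiP or PDI. Challenge both supernatants with trypsin, initially 0.3 mg/ml for one hour at 4°C. Free chains are degraded, whereas enclosed chains survive unless Triton X-100 is added.

With all signals corrected for cell equivalents, the soluble cytosolic fraction is S / (S + P1 + P2), where S is the final supernatant and P1 and P2 are the pellets. The correction may be slight or may remove the whole signal, and must be measured for each substrate.

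This ratio excludes sedimented cytosolic aggregates and describes accumulation under proteasome inhibition. Attributing it to retrotranslocation also requires evidence of earlier ER entry, such as a cleaved signal peptide.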